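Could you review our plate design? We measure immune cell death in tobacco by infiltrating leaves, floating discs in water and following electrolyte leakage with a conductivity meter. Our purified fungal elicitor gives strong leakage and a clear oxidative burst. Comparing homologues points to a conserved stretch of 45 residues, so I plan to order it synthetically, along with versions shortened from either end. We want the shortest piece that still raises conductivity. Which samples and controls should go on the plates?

Make the shortened series for leakage as recombinant carrier fusions. A free peptide can trigger reactive oxygen species (ROS) yet leave tissue alive, while the same segment on a carrier kills. A meter cannot detect death that never happened, so your design could give too long a minimum, or none.

Use synthetic peptides to locate the core by ROS. Cover the conserved stretch with overlapping 30-mers, test them on discs with luminol at 1 µM, and repeat negatives at 10 µM. Trim the active overlap and compare half-maximal concentrations (EC50).

Next, express that core, a version with four native residues added at each end, and your deletions in E. coli behind an N-terminal His tag and maltose-binding protein (MBP). Purify on nickel resin and keep the carrier on.

Titrate the whole elicitor from about 1 nM to 1.5 µM. Infiltrate all fusions at one molarity well above its EC50, such as 1 µM for an EC50 in the tens of nanomolar.

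Every leaf supplying discs should include the full-length fusion and identically purified MBP. Match the buffers, since salts affect conductivity. Include the free core beside its fusion, and leave some patches unpunched to inspect on days two to five. Run three independent experiments.

Accept a deletion as inactive at that dose only if it repeatedly behaves like MBP, a longer fusion kills, and its mass confirms an intact insert. Then scan with alanines, reading death from fusions and ROS from peptides. Shared essential residues support one epitope. Confirm that substituting them removes both responses from the whole protein.

State the readout, format and dose with each minimum. The format effect rests on one protein family, so if your free core kills reliably, your original series is suitable. An active fusion alone cannot establish that the segment works without MBP.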